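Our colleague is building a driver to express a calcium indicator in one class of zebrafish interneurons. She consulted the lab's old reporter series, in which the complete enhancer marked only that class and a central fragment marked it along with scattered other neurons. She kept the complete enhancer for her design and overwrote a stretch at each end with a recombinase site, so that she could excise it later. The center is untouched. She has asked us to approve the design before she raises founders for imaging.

The scattered extra neurons in the old series are the detail that matters. Trimming changed the pattern, so the central fragment is no miniature of the enhancer, and its activity gives no assurance that the ends can be overwritten. Her design is a flank substitution, with different spacing and junctions from the deletion that was tested. It could leave her with no indicator expression at all.

The safer design keeps the whole specific enhancer intact and puts the recombinase sites outside it, followed by a reporter check. If the sites must go inside, she should test the left replacement, the right replacement and both at constant length, beside the matching deletions and the unaltered enhancer. She should score the interneurons and other cells separately. Any silent version should be confirmed in several independent lines carrying a transgenesis marker, then retested with a different replacement before she blames the recombinase site itself.

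It is not known how often flanks behave this way, but checking the exact design costs less than raising an imaging stock that stays dark.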